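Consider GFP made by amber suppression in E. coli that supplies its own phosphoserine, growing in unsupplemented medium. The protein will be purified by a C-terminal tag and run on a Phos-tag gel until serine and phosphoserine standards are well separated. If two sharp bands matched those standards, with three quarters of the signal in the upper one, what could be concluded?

Truncation cannot explain the lower band, since prematurely terminated chains lack the purification tag. The design does recall cases in which a separation calibrated on one residue misreports an engineered substitute. The CH2 phosphonate analog of phosphoserine, for example, can run far above both standards and become diffuse in a run this long, escaping the count.

For that to happen, the protein must contain the analog. These cells are given none and install ordinary phosphoserine, the very residue used to set the running time. The usual reading therefore holds. Keep the long run, calculate upper / (upper + lower), and conclude that about three quarters of the purified GFP is phosphorylated.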